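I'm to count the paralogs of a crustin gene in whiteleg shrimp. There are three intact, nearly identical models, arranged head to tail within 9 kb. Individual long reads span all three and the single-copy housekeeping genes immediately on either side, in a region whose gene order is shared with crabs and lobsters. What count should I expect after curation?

The obvious worry is uncollapsed haplotypes, but alleles wouldn't follow one another along a single read.

Such similar copies also make me ask whether something larger was repeated with the gene inside it. An endogenous nimavirus does this to shrimp hormone genes, contributing one host-like gene, introns and all, per insertion. That requires the copies to lie within viral elements, which run to hundreds of kilobases. Mine fit into 9 kb of an ordinary, conserved host region, with neighbours that occur only once.

I expect three host paralogs from tandem duplication. I'll check the exon boundaries, align the coding sequences as usual, and enter all three in the family table.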